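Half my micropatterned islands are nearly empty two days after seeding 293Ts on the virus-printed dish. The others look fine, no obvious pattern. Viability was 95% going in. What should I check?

My best bet is that cells never attached well to those islands, or were washed off, since 293Ts grip weakly even when healthy. First overlay the empty islands on your print map, including print order, because a construct effect can look spatially random.

- If failures are unrelated to construct, suspect clumpy seeding or washing. Strain the cells, mix just before seeding, leave the dish still for 30 minutes at room temperature and incubate in the same medium. Try skipping rinses before and after seeding, since a cell-repellent background already confines growth, and rinsing may also spread virus or cells between islands.
- If gentle handling doesn't help, suspect patchy coating or printing that damaged it. Stain a spare dish for the matrix protein, and try fresh fibronectin at 20 to 50 µg/ml.
- If the same viruses fail across replicates, suspect a toxic insert, dose or preparation. Try threefold and tenfold dilutions, and reduce or omit any polybrene. If you've already added selection, those islands may simply be untransduced.

The quickest test is one dish with unprinted, buffer-only and virus-printed islands, imaged after attachment, then at 24 and 48 hours. If you normally wash, run a second dish that way, imaging before and after the wash. Islands empty from the start implicate seeding or coating, loss at the wash implicates adhesion, and later death confined to virus spots implicates toxicity. If buffer-only islands also fail while unprinted ones thrive, change the print buffer.

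Meanwhile, extra scattered replicates should give you enough usable islands.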